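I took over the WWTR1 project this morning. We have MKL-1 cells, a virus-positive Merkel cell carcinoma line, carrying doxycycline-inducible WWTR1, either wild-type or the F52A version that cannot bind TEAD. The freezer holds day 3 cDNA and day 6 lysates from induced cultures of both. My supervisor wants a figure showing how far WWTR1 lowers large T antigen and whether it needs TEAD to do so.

I could divide wild-type by F52A today, but that assumes F52A does nothing. In this cancer, TEAD-binding-defective WWTR1 and YAP1 can raise T antigen while the wild-type proteins roughly halve its transcripts. If my mutant happened to raise them 1.5-fold, I would report threefold repression for a twofold effect.

So I need a new run that includes inducible GFP in the same vector, with all three lines grown with and without doxycycline. For each line I will calculate L = log2(induced/uninduced). The figure will show W = L(wild-type) − L(GFP) beside M = L(F52A) − L(GFP), each tested two-sided so that a rise can register.

Negative W with zero or positive M would support TEAD dependence, though not direct repression. Matching drops would suggest a TEAD-independent effect or overexpression stress. I should confirm that only wild-type induces CCN1 and that the blots agree with the RNA.

The evidence for the mutant's rise comes mostly from one cell line, so I will measure its size here and let pilot variance set my replicate number.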